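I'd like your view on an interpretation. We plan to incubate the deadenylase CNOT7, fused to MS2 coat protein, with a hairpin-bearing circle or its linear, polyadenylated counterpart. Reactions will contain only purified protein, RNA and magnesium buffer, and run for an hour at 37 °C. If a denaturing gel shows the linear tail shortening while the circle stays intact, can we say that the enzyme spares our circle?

Yes, under those conditions. Inferring a tethered protein's behaviour from its chemistry is risky when it has other machinery to call on. That is probably why, in cells, CNOT7 and DCP1A can suppress synthetic-circle output by over 90%, exceeding the roughly 40% from YTHDF2 on plasmid-derived circles, and why inactive CNOT7 still represses.

Your tube contains no partners to recruit and no translation to block. What remains is an exonuclease that needs a free 3' end. The shortened linear RNA would show that it is active, so run the gel as planned and report that purified CNOT7 leaves this circle intact.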